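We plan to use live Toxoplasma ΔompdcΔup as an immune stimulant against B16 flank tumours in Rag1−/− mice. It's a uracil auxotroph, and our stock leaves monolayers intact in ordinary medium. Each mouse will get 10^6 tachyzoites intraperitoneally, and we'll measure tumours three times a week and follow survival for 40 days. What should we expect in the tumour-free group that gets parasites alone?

**Best answer:** You're relying on a genetic block seen in one environment to hold in another. Such blocks often leave a little capacity, which new surroundings can turn into a large effect. For instance, a mutation that restricts cutting of the secreted protein GDF15 in some cell lines still allows mature-sized protein to appear in another, possibly through a backup site.

Your new surroundings are a mouse that lacks adaptive immunity and probably offers traces of uracil. The analogy can't give the severity, but for this strain, dose and host, expect a tenfold rise by day 12 and no survivors beyond days 14–21. In your treated tumour group, you could mistake such deaths for failure to control the cancer.

Failure to grow in plain medium doesn't rule out multiplication in mice, even with no reversion. Before ordering animals, compare your stock's uracil threshold with that of cps1-1, reportedly tolerated by this genotype. Use a twofold series spanning 0.25–512 µM and a zero control, scoring parasites per vacuole after 32 hours in three independent runs. Yours should start near 1 µM, against 32 µM. Then either finish by day 12, or move to cps1-1 after a 40-day pilot with humane endpoints.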